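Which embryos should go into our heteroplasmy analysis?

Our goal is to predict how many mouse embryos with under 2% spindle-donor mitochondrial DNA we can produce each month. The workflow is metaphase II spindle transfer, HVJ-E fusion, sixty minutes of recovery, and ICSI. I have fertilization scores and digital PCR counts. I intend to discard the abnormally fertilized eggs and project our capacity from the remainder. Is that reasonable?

A quick projection could understate your capacity by treating every discarded egg as unavoidable. Spindle aspiration and fusion can activate an oocyte, even when you use HVJ-E. During recovery, some spindles then enter anaphase with no sperm present, which may cost one or two normal zygotes per ten reconstructions.

The main remedy is to fertilize before exchanging spindles. Take only as many eggs as you can process without stopping.

1. Perform ICSI on the intact recipient, staying clear of its spindle.
2. Transfer it straight into 2.5 µM (1.2 µg/mL) cytochalasin B for 5–10 minutes.
3. Withdraw its spindle using a pipette of 15 µm inner diameter.
4. Collect the donor spindle with a 12 µm pipette. In a 5:3:2 mixture of 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium, push out the cytoplasm on each side in turn and swing it off without breaking the membrane. The narrow pipette and trimming can cut carryover severalfold, which matters for your cutoff.
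5. At once, dip half the karyoplast in HVJ-E for 40–60 seconds, slip it under the recipient's zona, and hold it against the membrane for 3–5 minutes.
6. Rinse well after fusion so that residual cytochalasin does not block polar body extrusion, and culture.

Divide zygotes showing two pronuclei and a second polar body by all reconstructed oocytes. This rate can come close to that of ICSI alone. For carryover, divide spindle-donor mitochondrial copies by total copies. Monthly yield is reconstructions multiplied by normal fertilization rate, subsequent survival, and the fraction of survivors below 2%.

Support comes from one laboratory, and findings elsewhere are mixed. Before forecasting, run both orders in the same sessions at equal oocyte age, with roughly 80 per arm and ICSI-only controls. Stain a few rested eggs for tubulin and DNA just before injection to look for early anaphase.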